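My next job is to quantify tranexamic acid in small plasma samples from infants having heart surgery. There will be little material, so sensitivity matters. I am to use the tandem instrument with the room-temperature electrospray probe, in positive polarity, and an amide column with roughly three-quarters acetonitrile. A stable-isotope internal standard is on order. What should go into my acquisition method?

I should include the acetonitrile adduct as a candidate precursor alongside [M+H]⁺. With this probe and solvent, most tranexamic acid signal sits in [M+ACN+H]⁺, and faster flow tilts the balance further. Entering only the calculated protonated mass would waste signal I can't spare.

First I'll run a standard through the column in full scan, at the intended settings, and look for a co-eluting peak 41 units above m/z 158. Flow injection would flatter [M+H]⁺. While adjusting gas and flow, I'll watch absolute counts for both ions.

For the adduct, I'll quantify on 199.3 → 95.1 and confirm on 199.3 → 123.2, dividing areas by those of the labeled standard's adduct. That means waiting for the order, since I can't rely on the adduct without it.

A minor adduct would leave me with [M+H]⁺. Given a large one, I'll measure weakly spiked plasma both ways in a single batch, down to the lowest level required, and adopt the precursor with better signal-to-noise, accuracy and precision.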